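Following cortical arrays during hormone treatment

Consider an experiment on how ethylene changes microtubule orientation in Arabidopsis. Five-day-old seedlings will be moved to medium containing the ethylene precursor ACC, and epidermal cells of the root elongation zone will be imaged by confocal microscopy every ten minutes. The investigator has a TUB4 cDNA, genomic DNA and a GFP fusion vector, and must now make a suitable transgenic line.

The cells to be imaged are in the root, and that decides which tubulin to clone. Wild-type GFP-TUB4 under its own promoter labels microtubules in aerial organs, yet remains cytosolic in roots. The pattern recurs among independent lines, so further screening is unlikely to help, and driving the fusion from 35S reduces seedling growth and survival.

The remedy is to replace threonine 166 with alanine, which strongly promotes incorporation in roots. The microtubule-destabilizing kinase NEK6 phosphorylates this residue in vitro. Escape from phosphorylation probably explains the improvement, although this is unproven in plants.

1. Introduce T166A into the full-length cDNA, counting from tubulin's own initiator methionine. Other phosphosite changes will not serve: T166D resembles wild type, while S314D and T366D shift the fusion into the cytoplasm.
2. Join GFP to the N-terminus. No introns or special linker are needed.
3. Drive the fusion with about 1.5 kb of DNA from upstream of the TUB4 start codon.
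4. Transform plants and inspect the elongation zone in about ten independent lines, ideally beside a wild-type fusion. Keep those with distinct filaments and little background. A well-labelled shoot is no guide.
5. Draw a line across each cell and divide the number of filament crossings by its length. Verify that intensity peaks match an independent microtubule label. If filaments are scarce, antibody staining shows whether microtubules are absent or merely unlabelled.
6. Compare root elongation, skewing and cell-file twisting with untransformed seedlings. Such lines are reported to grow normally, but the evidence is qualitative, and some markers cause helical growth.

The chosen line can then be treated with ACC. Normal dynamics have not been established for this reporter, so compare it with another marker before measuring catastrophe or shrinkage. Because it lacks a candidate regulatory site, it should not be the sole reporter in work on NEK6 or tubulin phosphorylation.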